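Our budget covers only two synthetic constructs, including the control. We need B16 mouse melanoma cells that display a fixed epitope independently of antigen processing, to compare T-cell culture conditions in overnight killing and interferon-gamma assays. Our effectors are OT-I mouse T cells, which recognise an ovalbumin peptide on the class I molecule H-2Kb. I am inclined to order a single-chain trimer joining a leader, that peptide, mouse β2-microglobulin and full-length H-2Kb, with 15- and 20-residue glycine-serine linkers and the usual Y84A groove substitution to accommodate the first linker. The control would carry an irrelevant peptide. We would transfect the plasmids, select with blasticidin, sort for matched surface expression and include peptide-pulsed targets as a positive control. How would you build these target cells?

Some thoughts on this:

A tethered peptide can still leave the groove, allowing other peptides to compete for it. Here, however, the ovalbumin epitope binds H-2Kb tightly, and the linker holds it at a high local concentration that favours rebinding. Competing peptides in ordinary medium are scarce, and newly made trimers continually replenish the surface. A disulfide trap would be useful for a weak binder, but should be unnecessary for this epitope and such sensitive T cells.

The targets will also respond during the assay. Interferon-gamma raises endogenous class I and PD-L1 on B16 cells, so more active effectors induce more of both. The trimer arrives with its own peptide and β2-microglobulin, so its display does not depend on that induction. Extra H-2Kb on control cells has no ovalbumin to present. PD-L1 could narrow differences between culture conditions, but it would do so with any responsive B16 target and is part of the resistance being tested.

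Some trimer will be degraded, and released epitope might reach endogenous H-2Kb. That would add a little of the same antigen to cells already displaying it abundantly, while controls in separate wells would remain unaffected. Expression could also drift as integrated plasmids are silenced, but this generally takes weeks. Selection and sorting limit it, and culture conditions compared on the same night encounter the same target population.

I am fairly confident that none of these warrants a redesign, so build the cells as proposed. Order the ovalbumin trimer with the stated linkers and Y84A, together with an otherwise identical construct carrying an irrelevant H-2Kb-binding peptide. Transfect, select with blasticidin and sort populations for matched surface expression, then run the killing and interferon-gamma assays with peptide-pulsed targets as the positive control. Those two constructs are a sound use of the budget.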